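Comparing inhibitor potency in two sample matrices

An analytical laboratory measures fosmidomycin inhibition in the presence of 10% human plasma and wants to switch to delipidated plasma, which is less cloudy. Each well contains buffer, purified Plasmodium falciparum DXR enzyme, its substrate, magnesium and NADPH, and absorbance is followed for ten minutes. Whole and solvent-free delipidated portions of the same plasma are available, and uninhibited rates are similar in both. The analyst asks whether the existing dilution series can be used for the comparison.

Plasma lipids do matter when fosmidomycin is tested against living blood-stage parasites. These cells salvage prenols, probably geranylgeraniol in particular, and 10% plasma contains enough to offset part of the block in synthesis. In a growth assay, one therefore plans for an IC50 roughly three times lower after delipidation, and regards neither that medium nor lipid-rich albumin medium as free of salvage.

Here, however, the wells contain purified enzyme. Salvage protects a cell by supplying material downstream of DXR, without restoring the activity of DXR itself. A direct measurement of that reaction has no such bypass, so the existing series is the right choice, particularly as the drug barely binds plasma proteins.

Proceed with an ordinary matrix comparison. Run the same concentrations in both matrices, in replicate and with equal preincubation times. Take initial slopes, subtract the matching enzyme-free blank, and divide by the blank-corrected uninhibited rate for that matrix. Fit a four-parameter logistic curve to each set. Accept the clearer matrix if the IC50 ratio and its confidence interval lie within the laboratory's usual limits.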